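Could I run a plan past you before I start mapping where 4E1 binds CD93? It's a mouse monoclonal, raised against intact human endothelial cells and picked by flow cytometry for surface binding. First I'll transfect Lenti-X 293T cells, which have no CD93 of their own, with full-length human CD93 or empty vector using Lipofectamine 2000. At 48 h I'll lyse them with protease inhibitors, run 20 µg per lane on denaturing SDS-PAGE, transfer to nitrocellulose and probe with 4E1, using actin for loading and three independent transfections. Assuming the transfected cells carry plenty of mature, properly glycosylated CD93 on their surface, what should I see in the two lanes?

With abundant mature CD93 present, the outcome depends on whether the epitope survives sample preparation. Both immunisation with intact cells and selection by flow cytometry favour antibodies that recognise the folded surface protein. The exposed part of CD93 includes a C-type lectin-like domain, a sushi-like domain and five EGF-like repeats, all held in shape by disulfide bonds. Standard denaturing sample preparation, with heat and DTT or mercaptoethanol, destroys those structures.

The antibody could recognise a linear stretch, for example in the mucin-like region, but its origin makes a conformational epitope more likely. Extra protein would not compensate for losing that epitope, and actin cannot reveal the loss.

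The likeliest result under reducing conditions is therefore no specific band in either lane, with normal actin in both. That would not mean that transfection failed or that 4E1 does not bind CD93. Run unreduced, gently heated samples alongside, since intact disulfides often preserve such epitopes even in SDS. If the epitope survives, a band at roughly 100–130 kDa should appear only in the CD93 lane. Confirm expression with a blot-validated CD93 antibody, and map by flow cytometry of intact transfectants if the non-reducing blot also stays blank.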